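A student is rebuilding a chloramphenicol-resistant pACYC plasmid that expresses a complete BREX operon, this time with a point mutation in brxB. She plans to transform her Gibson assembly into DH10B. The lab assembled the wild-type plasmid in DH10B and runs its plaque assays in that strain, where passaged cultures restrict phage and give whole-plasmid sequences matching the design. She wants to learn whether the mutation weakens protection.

Transform the assembly into DH10B, as she planned.

**Question 1. Why is the ordinary cloning strain a sound choice?**

Trouble arises when a host does not tolerate an active defence operon. Cells with defective copies are then thought to have an advantage, and every recovered clone may be broken. In that case, the assembly should go directly into a strain known to maintain the working system. Here, DH10B is already such a strain. The wild type was recovered in it, remains intact through passage and restricts phage. Poor tolerance of one operon does not imply poor tolerance of all, so she has no reason to search for another host.

**Question 2. How should she build and confirm the plasmid?**

She makes the mutation in a plasmid carrying brxB alone and verifies it. Next she amplifies that gene, along with the rest of the operon plasmid in two overlapping fragments. She gel-purifies the three products, assembles them and transforms DH10B. After normal recovery, she selects on 25 µg/mL chloramphenicol. She sequences complete plasmids from several colonies, since PCR and assembly can introduce errors whatever the host, and stores a correct clone in DH10B.

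A wild-type assembly made alongside helps explain any surprises. An identical error across clones would suggest a bad primer or template, while varied damage found only in mutant clones would suggest an effect of the mutation.

**Question 3. How does she decide whether protection is weaker?**

She plates phage on DH10B carrying the mutant operon, the wild-type operon, an empty vector or a brxB deletion, with at least three biological replicates. For each construct, fold protection equals the empty-vector titre divided by that construct's titre. If the fully sequenced mutant reproducibly protects less than the wild type, she can attribute the difference to her mutation. The deletion shows what complete loss of BrxB looks like.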